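Dear Ines,

What would you do with a mutant fly whose diagnostic PCR looked normal? After a transposon is excised, a line can retain intact exons and yet lack detectable protein, possibly owing to a small, distant regulatory lesion. Screening by band size would send it to the bin, although an antibody would reveal its value.

And would you keep DNA with dreadful absorbance ratios? Soil-kit extracts of phenolic-rich roots can amplify fungal targets perfectly well, because contaminants that absorb ultraviolet light need not inhibit polymerase once diluted. In both cases, a convenient stand-in gets a veto over the real test, and good material with an odd appearance is lost.

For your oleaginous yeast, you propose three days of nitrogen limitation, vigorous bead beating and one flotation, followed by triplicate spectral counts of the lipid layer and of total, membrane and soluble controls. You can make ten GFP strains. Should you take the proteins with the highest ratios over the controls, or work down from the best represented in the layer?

The ratio is your band size or absorbance reading, and microscopy is the real test. With similarly rough preparations of starved algae, an abundant coat protein can show no enrichment over any control, for reasons not established. I suspect that your yeast could behave likewise, in which case choosing by ratio would miss major coat proteins. Unlike trial PCRs, though, strains are too laborious to make for everything, so you still need a ranking.

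Take the second route. Divide counts by protein length, normalise each sample, and let the top 10% of reproducibly detected proteins qualify on abundance alone. Remove obvious contaminants, but don't reshuffle for induction or hydrophobic anchors. If droplets stain intact and a known coat protein is abundant, neither reject the preparation nor set a cutoff by its ratio. Include two or three abundant, unenriched proteins among your ten, since their colocalization with a neutral lipid stain would show that the suspicion holds in yeast.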